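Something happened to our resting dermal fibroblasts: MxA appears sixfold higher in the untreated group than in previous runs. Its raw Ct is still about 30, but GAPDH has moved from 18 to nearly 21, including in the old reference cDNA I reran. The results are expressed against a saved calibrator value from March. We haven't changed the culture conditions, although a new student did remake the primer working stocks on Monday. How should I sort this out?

Your fibroblasts are almost certainly still resting. MxA hasn't moved, and a GAPDH delay of about 2.6 cycles gives a sixfold apparent rise against a saved calibrator. Since the old cDNA shifted too, the fault is in the assay, most likely Monday's GAPDH primer dilution.

1. Compare the threshold and baseline settings with March's, and check whether the master mix lot changed. This takes minutes.
2. Make fresh GAPDH working stocks from the masters, typically 10 µM from 100 µM. Go through the calculation with the student, and remake the other stocks from Monday too.
3. Run Monday's and fresh primers side by side on the reference cDNA and one current sample, with no-template controls. Add melt curves if you use SYBR, and a second housekeeping gene.
4. If fresh primers restore GAPDH to 18, discard Monday's stocks and rerun the affected plates from existing cDNA.
5. If both stay at 21 while the second gene is normal, reorder the GAPDH primers. If both genes are late, try fresh master mix and another cDNA aliquot. Confirm 90 to 110% efficiency with a dilution series.

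From now on, run aliquoted calibrator cDNA on every plate instead of using a saved value, so that shifts like this largely cancel. Flag any run where its GAPDH moves by more than half a cycle or so.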